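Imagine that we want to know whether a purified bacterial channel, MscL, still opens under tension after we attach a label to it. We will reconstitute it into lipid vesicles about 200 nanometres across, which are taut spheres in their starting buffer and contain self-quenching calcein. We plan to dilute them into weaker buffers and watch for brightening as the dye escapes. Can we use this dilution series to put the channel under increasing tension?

Before saying yes, remember where this reasoning goes wrong. Put neutrophil-like HL-60 cells that lack WAVE into half-strength medium, and their volume roughly doubles while tether force shows no detectable persistent increase. Different labs see different things, so anyone swelling such cells should check volume and force against an isotonic sham. It may be that folds flatten out, or that weaker adhesion to the cortex offsets a tighter bilayer. Those explanations await testing.

Now look at what is in our cuvette. These are taut lipid spheres, with neither folds nor a cortex. A sphere already encloses the greatest volume its surface allows, so when water enters, the bilayer stretches. Here swelling does raise tension, and we can use the ordinary assay.

First, remove free calcein on a gel filtration column, using buffer that matches the osmolarity inside the vesicles. Second, prepare a series of progressively weaker buffers at the same pH, keeping one at full strength for your baseline. Third, add the same amount of vesicles to each and read fluorescence after a fixed interval. Fourth, add detergent to release all the dye.

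To get the fraction released, subtract the baseline from your reading, then divide by the detergent reading minus that same baseline. Plot this fraction against the osmotic difference you imposed.

Fifth, run the series with protein-free vesicles. Pay particular attention to this, because MscL opens at tensions not far below those that rupture a bilayer, and a torn vesicle releases dye too. Finally, run it with unlabelled channel at the same protein-to-lipid ratio and vesicle size. Size matters because, by Laplace's law, tension equals the pressure difference times half the radius.

If vesicles with the labelled channel hold their dye at full strength and release it at dilutions that protein-free vesicles withstand, conclude that your channel still opens under tension.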